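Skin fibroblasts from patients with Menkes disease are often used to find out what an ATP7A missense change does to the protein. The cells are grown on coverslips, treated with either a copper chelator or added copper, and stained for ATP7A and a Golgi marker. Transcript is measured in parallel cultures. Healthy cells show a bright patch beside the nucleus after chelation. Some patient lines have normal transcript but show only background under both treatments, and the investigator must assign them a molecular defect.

Record these lines as unresolved and run a Western blot before calling the protein degraded. Endogenous ATP7A is visible mainly because it is concentrated in the trans-Golgi network (TGN). Even healthy cells stain very faintly once copper disperses it, so a normal amount of scattered protein can look like none. With normal RNA, failed localisation is the better first guess.

Load equal amounts of whole-cell lysate from each patient line, healthy cells and ATP7A-deleted cells. A normal band, absent from the deleted control, means that the protein is present but fails to concentrate in the TGN.

If the band is weak or missing, recheck the transcript level and sequence RT-PCR products spanning the affected exon, because exon skipping need not lower total RNA. If both are normal, suspect instability and compare cultures grown at 30 °C and 37 °C on one blot. More protein at 30 °C supports a folding defect.

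The preference for dispersal rests on few cell lines, so blot every unresolved one. Naming the protein's actual location requires fractionation or surface labelling.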